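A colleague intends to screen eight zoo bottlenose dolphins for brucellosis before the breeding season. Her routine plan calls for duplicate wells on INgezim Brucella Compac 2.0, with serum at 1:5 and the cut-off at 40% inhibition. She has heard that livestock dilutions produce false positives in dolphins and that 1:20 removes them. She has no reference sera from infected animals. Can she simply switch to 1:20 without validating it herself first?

Yes, she can. Her kit and her animals are exactly those to which the recommendation applies. At 1:5, roughly a quarter of zoo dolphins regarded as free of brucellosis come out positive, so even if all eight are uninfected she could expect to hold about two back from breeding needlessly. Moving to 1:10 still flags around one in fifteen. A dilution of 1:20 removes these reactions, and striped dolphins with culture-confirmed infection remain positive. Going on to 1:40 risks losing a real case.

For duplicates, she can mix 15 µL serum with 285 µL diluent and load 100 µL per well, with no further dilution. She should read optical density (OD) at 450 nm and compute percent inhibition as 100 × [1 − (sample OD / negative control OD)].

Her breeding report should describe the setting as provisional, since the share of infections it catches is known only roughly. A preliminary reference panel would be needed for a different kit, or for seals or porpoises. For these eight dolphins, she should go straight to 1:20 with the 40% cut-off.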